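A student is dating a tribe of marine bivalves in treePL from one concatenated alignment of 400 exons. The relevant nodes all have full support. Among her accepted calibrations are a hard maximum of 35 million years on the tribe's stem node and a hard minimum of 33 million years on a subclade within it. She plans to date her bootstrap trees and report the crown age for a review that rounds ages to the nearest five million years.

Ages like hers arise when reads are assembled and aligned, substitutions are estimated along branches, and calibrations convert those lengths into time.

Question 1. When can sequence processing dominate the uncertainty of such an age?

It can do so when the node is far from any calibration, particularly with a single fossil outside the clade. The age then follows a ratio of node depths, which alignment and filtering can change without disturbing the topology. That situation calls for dating alternative versions of the matrix.

Question 2. Does her crown have that freedom?

No. It cannot be older than its stem or younger than a clade it contains, so it must fall between 33 and 35 million years. Any alignment supporting those relationships gives an age in that window, and all such ages round to the same value.

Question 3. How should she proceed?

She should use her existing alignment, cross-validate smoothing, date the bootstrap trees and summarize the crown age as planned. Her report should give the interval and list the calibrations on which it is conditional.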